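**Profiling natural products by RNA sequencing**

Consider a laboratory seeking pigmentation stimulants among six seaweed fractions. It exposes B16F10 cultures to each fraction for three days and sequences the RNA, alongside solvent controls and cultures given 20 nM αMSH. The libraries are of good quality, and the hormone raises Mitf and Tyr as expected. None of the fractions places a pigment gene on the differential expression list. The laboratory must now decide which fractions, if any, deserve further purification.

Sequencing can record only the responses that a culture permits. Pigment cells in skin receive αMSH and other cues from keratinocytes, which are absent here. A fraction that strengthens such cues may therefore leave Mitf, Tyr and Tyrp1 unmoved at any read depth. The hormone control shows only that the cells answer a strong stimulus.

The remedy is a factorial design with a subthreshold, or priming, dose of hormone:

1. Determine the largest αMSH concentration that alters neither pigment transcripts, tyrosinase activity nor melanin. Begin the search around 0.2 nM.
2. Prepare replicate, solvent-matched cultures with vehicle, primer, a non-toxic dose of fraction, and fraction plus primer. Retain the positive control.
3. Collect RNA at 72 hours and fit the counts to the model `~ fraction + primer + fraction:primer`.
4. Compare the combination with primer alone. The interaction term tests whether the response depends on priming.

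Fractions active only in combination are potentiators, and need confirmation by enzyme and pigment assays in primed cells. Keratinocyte co-culture offers a second model. Support for priming is narrow, so only the retest can show whether a given fraction was missed.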